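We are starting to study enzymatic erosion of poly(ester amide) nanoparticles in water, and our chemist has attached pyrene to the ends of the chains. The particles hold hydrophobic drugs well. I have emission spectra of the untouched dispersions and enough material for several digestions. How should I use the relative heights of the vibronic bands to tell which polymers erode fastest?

Plan around an increase in I_III/I_I. Good drug loading does not guarantee nonpolar surroundings for the label, and these particles start near 0.61, much like water. Breakdown brings them to approximately 0.67–0.69.

Scan repeatedly at one temperature, subtract each dispersion's intact value, and compare with a no-enzyme sample. The polymer reaching its highest ratio soonest is the fastest. Avoid endpoint comparisons, because the signal can sag afterward, and remember that particles still remain at the top. This pattern rests on limited evidence, so confirm its direction using a base-hydrolysed portion.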